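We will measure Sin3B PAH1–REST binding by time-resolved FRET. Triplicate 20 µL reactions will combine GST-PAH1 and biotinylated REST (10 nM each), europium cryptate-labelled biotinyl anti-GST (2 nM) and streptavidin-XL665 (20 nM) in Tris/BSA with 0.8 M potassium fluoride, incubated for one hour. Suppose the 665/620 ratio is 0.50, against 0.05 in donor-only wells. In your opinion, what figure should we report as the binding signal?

Time-resolved FRET reports proximity between labels. Excited europium cryptate emits at 620 nm and, when XL665 is within roughly 10 nm, transfers energy to it, giving long-lived emission at 665 nm. The ratio measures binding only if the interaction of interest is what brings the labels together. Here the intended bridge runs from anti-GST through GST-PAH1 and biotinylated REST to streptavidin.

However, the donor antibody is itself described as biotinylated. Streptavidin-XL665 will therefore bind it directly, producing FRET with neither PAH1 nor REST present. The peptide will not block this, because 20 nM streptavidin offers nominally up to 80 nM biotin sites, against only 10 nM REST. Biotin binding is also far tighter than the PAH1–REST interaction, so much of the 2 nM donor should be attached to acceptor within the hour. Donor-only wells cannot reveal this route because they contain no acceptor.

I would therefore report no binding figure from these wells. The usual calculations give a ratio difference of 0.45, or a delta F of 900%, but direct pairing of the detection reagents could account for all of it. Triplicates would simply reproduce the artefact.

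First check the antibody's label, and run donor plus streptavidin-XL665 without either binding partner. If the antibody really is biotinylated, expect a high ratio. Subtracting that value would be a poor rescue, since any true signal would sit on a large background, and REST competes with the antibody for streptavidin.

Repeat the assay with non-biotinylated europium cryptate anti-GST. Use wells containing both detection reagents, REST and GST alone as the background, and confirm that excess unbiotinylated REST competes the signal away. The ratio above that background is the binding signal to report.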